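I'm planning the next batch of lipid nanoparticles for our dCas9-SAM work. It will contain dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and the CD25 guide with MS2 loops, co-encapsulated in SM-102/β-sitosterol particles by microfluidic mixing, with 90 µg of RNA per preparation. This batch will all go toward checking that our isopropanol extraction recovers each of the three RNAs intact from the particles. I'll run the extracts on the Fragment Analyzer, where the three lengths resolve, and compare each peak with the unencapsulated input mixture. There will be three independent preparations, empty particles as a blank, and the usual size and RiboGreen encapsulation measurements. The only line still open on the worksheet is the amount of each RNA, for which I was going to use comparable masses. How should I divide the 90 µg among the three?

The Fragment Analyzer detects bound dye, so peak area follows RNA mass fairly closely. Equal masses should therefore give you three peaks of similar area, which suits a recovery measurement. The guide will be in large molar excess, but none of this batch is going onto cells, so the best ratio for activating CD25 has no bearing here. An equimolar mixture would leave only two or three micrograms of guide and make its recovery the hardest to measure.

The three RNAs could certainly behave differently during extraction. The short guide is the likeliest to stay in the isopropanol supernatant, while the long dCas9-VP64 message is the likeliest to break or redissolve slowly. Those are the failures you are looking for, and they should appear as a reduced peak or a smear relative to the input. Fragments of the long message could run beneath the MS2-p65-HSF1 peak, but the parent peak would shrink too, and comparable masses keep either smaller RNA from being swamped. Differences in dye binding cancel because each RNA is compared with itself.

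RNA that escaped encapsulation could also end up in the pellet and flatter the extraction. Your RiboGreen measurement puts a limit on that. At 90 percent encapsulation, for example, free RNA could not account for good recovery of a species making up a third of the total, whereas it could for a minor component. Any signal from carried-over SM-102 or sterol should show in the empty particles.

Quantity is comfortable as well. The instrument needs only nanograms per microlitre, so even substantial losses in mixing and cleanup should leave plenty for repeat runs, and three preparations will show how consistent the recovery is.

I'm confident your plan is right for this purpose. Put down 30 µg of dCas9-VP64 mRNA, 30 µg of MS2-p65-HSF1 mRNA and 30 µg of CD25 guide per preparation, and go ahead.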